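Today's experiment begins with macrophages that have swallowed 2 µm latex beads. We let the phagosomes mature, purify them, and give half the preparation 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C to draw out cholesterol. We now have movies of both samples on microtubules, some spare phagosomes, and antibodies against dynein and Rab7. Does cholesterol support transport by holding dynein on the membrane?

Load equal numbers of phagosomes, matched by optical density at 600 nm against a bead standard curve. Then read dynein and Rab7 separately, within the blot's linear range.

Why not divide by Rab7? Although it recruits dynein, the two need not leave together. Expect this extraction to remove about half the Rab7, and flotillin too, while dynein stays. Your ratio would be 1/0.5 = 2, and you would announce a doubling that never happened. The movies can fool you the other way, because transport can fail with every motor still aboard.

So look at arrangement. Stain for dynein and, working blind, trace confocal intensity around at least 20 phagosomes per condition. A steady mean with a smaller standard deviation along the trace suggests that clusters have spread out.

Before blaming that spreading, treat motor-coated beads to exclude direct inhibition. Then disperse clusters another way, such as with purified lipophosphoglycan, verifying that cholesterol, Rab7 and dynein remain. Laboratories have had mixed results here, so check retention in your own preparation.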